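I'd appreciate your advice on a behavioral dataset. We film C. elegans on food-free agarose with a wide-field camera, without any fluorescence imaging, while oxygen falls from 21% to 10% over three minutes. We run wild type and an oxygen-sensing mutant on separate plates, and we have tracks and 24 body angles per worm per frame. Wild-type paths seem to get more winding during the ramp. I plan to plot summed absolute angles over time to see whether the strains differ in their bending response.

The winding paths catch my attention, because they suggest that turning is increasing. Regular undulation tends to weaken when that happens, so your sum could barely move, making responsive and unresponsive strains look alike. Averaging signed angles won't help if worms turn both ways.

I would give each mode its own trace. Derive principal components from wild-type postures spanning travel and turning, and apply that one basis to both strains. Project each angle vector θ onto the leading pair to get scores a₁ and a₂. The reconstruction a₁e₁ + a₂e₂ is undulation, and subtracting it from θ leaves turning. Add up absolute values along the body for each.

Using forward movement only, average both amplitudes and your original total relative to ramp onset. Compare baseline with windows suited to the slow ramp, treating plates as replicates and including constant-oxygen controls.

Before interpreting anything, confirm that the reconstruction shows travelling waves in the mutant too, and that turning amplitude follows path curvature. Inspect large residuals, since poorly resolved midlines can masquerade as turns.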